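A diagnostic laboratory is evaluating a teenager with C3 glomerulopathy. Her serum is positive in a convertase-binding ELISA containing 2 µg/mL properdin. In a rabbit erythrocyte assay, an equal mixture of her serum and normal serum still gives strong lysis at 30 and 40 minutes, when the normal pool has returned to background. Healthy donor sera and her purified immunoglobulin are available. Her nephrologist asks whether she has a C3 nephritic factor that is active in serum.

The ordinary whole-serum assay can answer this question. It misleads when an antibody stabilizes the convertase only in the absence of properdin. Such a sample looks negative in whole serum, although it may still bind above cutoff in an ELISA containing properdin. Revealing its activity requires blocking or removing properdin.

This patient's convertases, however, remain strongly active in a mixture that already contains serum properdin. Her activity is not being masked, so proceed with the usual scoring and confirmation.

1. Mix her serum equally with normal serum to replenish C3. Treat the healthy donor sera in the same way, and include pooled normal serum in each run.
2. Assemble convertases on rabbit erythrocytes under C5 blockade, sampling over a time course. Develop lysis in a separate second step.
3. Verify that control lysis has returned to background at the scoring times, here 30 and 40 minutes.
4. Average her lysis at those times, and divide it by the corresponding mean for the normal pool in the same run.
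5. Calculate the same ratio for each donor, and inspect the values for outliers. Set the cutoff at the donors' mean ratio plus three standard deviations.
6. Add her purified immunoglobulin to normal serum and repeat the time course alongside control immunoglobulin. Strong stabilization shows that an antibody accounts for the serum result.

If her ratio exceeds the cutoff and her immunoglobulin reproduces the effect, report a C3 nephritic factor that is active in whole serum. The ELISA provides supporting evidence of binding. Neither a properdin inhibitor nor a binding titration is needed for this conclusion.

The report need not give a subtype. Both properdin-dependent and properdin-independent antibodies act in whole serum, and separating them would require a functional comparison without properdin. The answer to the nephrologist's question is the same for either.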